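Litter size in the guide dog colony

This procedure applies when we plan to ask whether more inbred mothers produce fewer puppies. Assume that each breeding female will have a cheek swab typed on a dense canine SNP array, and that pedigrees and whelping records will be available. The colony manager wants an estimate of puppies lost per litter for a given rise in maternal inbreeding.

The choice of inbreeding score can substantially change the answer. In people typed on dense arrays, the per-SNP score F_UNI returns a smaller slope than F_ROH, the fraction of the genome lying in homozygous runs of more than 1.5 Mb. F_UNI includes homozygosity that adds spread with little bearing on the trait, so its slope is scaled by about var(F_ROH)/var(F_UNI). The two agree best in inbred populations. The advantage of F_ROH is not established in dogs, so we begin with it and verify it.

1. **Separate breeds and arrays.** Allele frequencies and marker coverage affect the scores.
2. **Clean the autosomal calls.** Exclude SNPs with minor allele frequency under 5%, and SNPs or dogs with more than 3% missing. Do not prune or impute, since both alter which runs are found.
3. **Call runs in PLINK.** These human settings provide a first attempt: `--dog --homozyg --homozyg-window-snp 50 --homozyg-snp 50 --homozyg-kb 1500 --homozyg-gap 1000 --homozyg-density 50 --homozyg-window-missing 5 --homozyg-window-het 1`.
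4. **Validate them before modelling.** Canine haplotypes and marker spacing differ from ours. Confirm that duplicate swabs agree, that runs have adequate marker support, and that daughters of related parents have higher totals.
5. **Compute both scores.** Divide summed run length by the canine autosomal length covered, because the human denominator is too large. Take F_UNI from the Fhat3 column of `--ibc`.
6. **Fit three models.** Use F_ROH, then F_UNI, then both, because results differ from one lab to another. Hold age, parity, year and ancestry adjustments constant, and allow for relatives and repeated litters.
7. **Compare the fits.** If dilution applies, the ratio of the separate slopes will resemble the variance ratio, and F_UNI will barely improve the combined model. Record both slopes when the evidence is contrary or weak.
8. **Examine confounding.** Even the steeper slope may be biased, so compare full sisters where numbers permit.
9. **Report the estimate.** Provided the runs pass validation and the fits do not clearly oppose the pattern, send the manager the F_ROH result.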